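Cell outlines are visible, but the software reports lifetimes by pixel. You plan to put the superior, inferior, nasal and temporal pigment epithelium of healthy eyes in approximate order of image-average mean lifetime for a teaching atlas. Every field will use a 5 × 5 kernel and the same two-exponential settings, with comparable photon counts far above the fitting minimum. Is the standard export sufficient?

Start by looking for anything that treats one quadrant differently. Summing photons over whole cells gives longer mean lifetimes in this tissue than kernel fitting does, so mixing the two can scramble an order. Fixed kernels can also inflate lifetimes in a dim region. Such effects are not uniform across labs, so anyone combining analyses should first check a few of their own fields both ways.

Neither condition applies to this atlas. All four quadrants are comparably bright and identically processed. Whole-cell and kernel values rise and fall together, so segmentation would add work with little prospect of changing a rough order. You are also making no claims about individual cells, for which the repeatability of phasor coordinates would be useful.

Inspect counts and fit quality as you normally would. Export each field's average mean lifetime, combine fields by quadrant within each eye, and summarize across volunteers, showing near ties as ties. Put the kernel size and fitting settings in the caption, and build the atlas ranking from the standard export.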